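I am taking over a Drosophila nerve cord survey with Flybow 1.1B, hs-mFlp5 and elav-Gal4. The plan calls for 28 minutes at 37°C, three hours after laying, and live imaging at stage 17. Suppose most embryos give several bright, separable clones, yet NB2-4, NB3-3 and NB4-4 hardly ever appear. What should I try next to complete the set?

A weak shock would be most people's first suspect, but several bright clones per embryo would show that induction is adequate. I should look instead at the single time point, applied to founders that are not all at the same step of development. When a label takes hold only beyond a certain step, founders that reach it long after the pulse tend to escape.

That step is probably delamination. Flybow seems to recombine in the neuroblast, often after it has divided once, rather than in the neuroectoderm. My three stragglers all delaminate late, so I could waste weeks collecting duplicates of early lineages.

I will keep a cohort at stages 5–8 for the early lineages and give a separate cohort its only shock at stage 11, 6–7 hours after laying. That one will spend 20 hours at 14.5°C, then two at 25°C before imaging. I will tally by lineage and cohort, moving the shock toward the delamination time of anything still scarce. Many clones will lack their first-born cells, so I will identify them by cluster position and remaining axons, and treat cell counts as minimums.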